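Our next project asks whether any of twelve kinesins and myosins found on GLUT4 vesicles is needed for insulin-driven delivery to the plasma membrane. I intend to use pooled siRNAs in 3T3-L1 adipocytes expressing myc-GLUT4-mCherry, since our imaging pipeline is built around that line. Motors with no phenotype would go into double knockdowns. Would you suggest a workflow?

Before reading a missing phenotype as redundancy, test whether your line reports knockdowns. One tagged 3T3-L1 line mostly doesn't, even though it only doubles GLUT4, fractionates as expected and responds normally to Akt inhibition.

Run your line and its parent on the same plate with non-targeting, Rab10 and Trarg1 siRNAs, with and without 100 nM insulin, three times over. Include surface transferrin receptor staining, and correct transfection if the two lines respond differently. Look for a drop in native surface/total GLUT4 and an equally large drop in myc/mCherry. If you see both, use your pipeline provisionally. Otherwise, move all twelve motors into parental cells.

For the native assay, starve 2 h in serum-free, bicarbonate-buffered medium and add 0, 0.5 or 100 nM insulin for 20 min. Bind LM048 to live cells (10 µg/ml, 4°C, 2 h) before 4% paraformaldehyde and fluorescent anti-human secondary. Measure total GLUT4 alongside, so that depleted transporter isn't scored as blocked delivery.

Reserve double knockdowns for motors that also come up negative in parental cells.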